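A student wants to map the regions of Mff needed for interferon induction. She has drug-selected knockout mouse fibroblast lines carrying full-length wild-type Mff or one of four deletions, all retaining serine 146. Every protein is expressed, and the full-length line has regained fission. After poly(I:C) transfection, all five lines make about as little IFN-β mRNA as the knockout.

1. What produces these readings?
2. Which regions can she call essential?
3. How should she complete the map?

1. IFN-β readings arise from MAVS signaling, which unphosphorylated Mff supports. Stable expression can leave Mff heavily phosphorylated at its AMPK site, permitting fission without interferon rescue.
2. She can call none essential, because her positive control failed. Expression and fission do not validate it.
3. She should express the panel transiently, or rebuild every stable construct with S146A, and interpret deletions only once full-length Mff rescues. Because evidence for this explanation is limited, she should compare each add-back's ratio of phosphorylated to total Mff with that of parental cells.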